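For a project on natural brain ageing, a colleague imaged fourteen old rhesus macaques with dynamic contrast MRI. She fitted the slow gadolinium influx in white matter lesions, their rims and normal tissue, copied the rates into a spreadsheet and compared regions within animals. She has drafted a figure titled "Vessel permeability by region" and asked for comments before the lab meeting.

Add regional plasma volume (vp, the Patlak intercept) to the figure, and display the within-animal contrasts both unadjusted and with vp as a covariate. The present title overreaches, because influx slopes merge permeability with vessel surface. See which way vp shifts in these monkeys' lesions and rims, as labs have reached no agreement. Bear in mind that lesions may have fewer vessels of larger calibre, with more plasma for each unit of surface. Adjusting for volume therefore does not equalise surface, and a difference that fades is still compatible with leakier walls.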